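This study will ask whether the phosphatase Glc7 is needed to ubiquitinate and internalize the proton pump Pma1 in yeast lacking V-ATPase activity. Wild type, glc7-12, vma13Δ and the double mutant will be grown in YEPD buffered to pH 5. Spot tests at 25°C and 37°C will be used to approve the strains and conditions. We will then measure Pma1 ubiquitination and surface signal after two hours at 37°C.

Acceptance criteria: We will not require glc7-12 alone to fail at 37°C on pH 5 plates. That medium suppresses both glc7-12 and rsp5-1, so such a rule would reject a sound strain. We expect the single mutant to grow and the double mutant to grow very poorly. Because this expectation rests on limited, qualitative evidence, we will spot glc7-12 and wild type on buffered and unbuffered YEPD at both temperatures. The allele will be verified by failure at 37°C without buffer.

Growth analysis: Using independent spores isolated at 25°C, we will compare the double mutant's fitness with the product of the single mutants' fitnesses, all relative to wild type on the same buffered plate.

Protein analysis: Growth of glc7-12 will not be taken to mean that every Glc7 function is intact, and the shift will go ahead. We will shift vma13Δ and the double mutant in parallel. Less ubiquitination and more surface Pma1 in the double mutant will support a requirement for Glc7, provided that FM 4-64 uptake excludes a general block in endocytosis.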